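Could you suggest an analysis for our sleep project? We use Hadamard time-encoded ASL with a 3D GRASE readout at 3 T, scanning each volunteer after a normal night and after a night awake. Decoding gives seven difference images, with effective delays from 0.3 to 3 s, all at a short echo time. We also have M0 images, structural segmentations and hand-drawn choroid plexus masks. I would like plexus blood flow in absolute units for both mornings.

A quick gray-and-white correction could overstate your plexus signal by about 30%. The plexus sits in CSF, which collects labeled water however the labeling is encoded, and that label would be counted as tissue. I would proceed as follows.

1. Make sure your plexus masks count as gray matter, then transfer gray, white and CSF fractions to the decoded images.

2. Fit a Buxton curve plus an arterial component, using each block's duration and delay, and subtract the arterial part.

3. Regress each image on all three fractions, without an intercept, in sliding 5×5 windows. Keeping CSF is the essential choice, even if you give the plexus a separate column.

4. Fit flow to the gray coefficients from a region spanning the plexus and adjoining fluid.

Please don't interpret the CSF coefficient as sleep-related water exchange. It also picks up arteries, which show as an early peak that fades quickly. Exchange calls for echo times around 1.3–1.8 s.

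Human evidence for the size of this bias is limited, so rerun without CSF to see how far your values move.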